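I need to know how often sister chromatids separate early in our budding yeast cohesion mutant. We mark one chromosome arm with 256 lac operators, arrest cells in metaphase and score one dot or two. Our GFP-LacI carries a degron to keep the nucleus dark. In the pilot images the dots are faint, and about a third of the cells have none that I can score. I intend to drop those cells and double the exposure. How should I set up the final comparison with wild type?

Rebuild the label before counting. Separated sisters each carry half the operators of a joined pair, so they are the first to disappear, and dropping blank cells could hide your phenotype.

The degron is the likely cause. Destroying bound LacI empties operators, multiplying its apparent Kd by 1 + kdeg/koff, the ratio being degradation rate over dissociation rate. Dots can be an order of magnitude fainter at unchanged background. If background shot noise dominates, a tenfold loss needs a hundredfold exposure, so doubling achieves little.

1. Express stable LacI from a weak promoter, with GFP at its C-terminus, away from the DNA-binding domain. Use symmetric operators if available.
2. Image a range of expression levels with identical settings, including unlabelled cells for autofluorescence.
3. Plot background-subtracted dot intensity against nuclear background, and choose the lowest expression near the plateau.
4. Confirm that both sisters are visible in anaphase, then score both genotypes and report unscorable cells.

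The size of the penalty is known for only one degron, so compare your old and new labels at matched background.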